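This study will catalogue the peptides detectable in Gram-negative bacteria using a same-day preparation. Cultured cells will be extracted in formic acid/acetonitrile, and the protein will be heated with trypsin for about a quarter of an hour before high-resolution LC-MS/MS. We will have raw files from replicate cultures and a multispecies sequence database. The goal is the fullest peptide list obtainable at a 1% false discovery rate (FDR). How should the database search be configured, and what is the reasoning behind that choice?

Begin by allowing five missed cleavages, and confirm that choice against lower limits on the same files. With rapid preparations of this type, five typically identifies two to three times as many peptides as the customary two at 1% FDR. Even three gives up about a third.

The immediate reason is well established. Many peptides leave such a digest with three to five sites uncut, and a search engine never scores a sequence beyond its limit. A report produced at two thus contains no trace of them and can make the digest look satisfactory. Recovering them far outweighs the cost of searching more candidates.

Why the sites remain uncut is not known. The rapid preparation may be responsible, but the contributions of time, heat, denaturant and extraction have not been separated.

The analysis will proceed as follows.

1. We will set the peptide mass ceiling to 6,000 Da and make sure the length and charge ranges admit large peptides.
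2. We will plot neutral masses for every fragmented precursor, identified or not. A much greater share above 3,000 Da than in a conventional digest would suggest incomplete cleavage, although it would not prove it.
3. We will search representative files at two, three, four and five, keeping the 1% FDR and everything else fixed. If peptide counts are still rising, we will go higher. This also tests our own setup, since the gain is established for microwave digests of E. coli, P. aeruginosa and S. enterica, with Orbitrap data searched in MiCId.
4. If the gain is large, we will review the digest, first trying 60 minutes at 50°C alongside the present conditions, because the benefit of longer digestion is unproven.

We will adopt the higher limit for all files if it raises counts substantially, and use two if counts hold level or drop.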